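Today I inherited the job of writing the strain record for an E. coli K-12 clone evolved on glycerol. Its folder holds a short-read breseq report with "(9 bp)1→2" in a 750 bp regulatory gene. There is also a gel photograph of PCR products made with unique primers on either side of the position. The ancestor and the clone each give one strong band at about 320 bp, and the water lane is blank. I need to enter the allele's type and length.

A nine-base duplication in K-12 makes me pause, because this strain has active insertion sequences, and IS1 usually duplicates nine bases of its target. With short reads, breseq can list such a repeat and omit the element sitting between the copies. If the report were all I had, I would enter a probable insertion and ask for a check.

The gel already answers that question, though. The primers flank the position, and the clone's product is practically the same size as the ancestor's. An element would have pushed a 320 bp band up to around a kilobase or more. Nine extra bases would scarcely move it, which is what I see. This is a clone with one strong product and a clean blank, so I have no reason to doubt the result.

I'll take the call literally and enter one small, in-frame tandem duplication, with a gene length of 750 + 9 = 759 bp. I'll attach the photograph to the record and leave the effect on the regulator's activity marked as untested.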